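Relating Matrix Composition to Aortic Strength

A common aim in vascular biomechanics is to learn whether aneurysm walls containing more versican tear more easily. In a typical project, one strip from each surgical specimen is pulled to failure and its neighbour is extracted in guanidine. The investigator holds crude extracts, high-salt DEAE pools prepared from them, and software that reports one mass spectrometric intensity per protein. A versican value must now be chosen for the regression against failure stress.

Use G1 peptides measured in the crude extract to represent total extractable N-terminal versican. The purified pool answers a narrower question because it selects molecules carrying glycosaminoglycans. Versikine, a cleaved G1 fragment, lacks these chains and elutes earlier. A heavily proteolysed wall may therefore appear poor in versican, distorting its relationship with strength.

Purification is also unlikely to improve G1 sensitivity. Proteoglycans as a class are concentrated only about threefold, and enough G1 is lost to leave its signal below that of the extract. The C-terminal G3 signal tends to increase, so a single protein intensity can conceal both movements.

Before fitting the regression, proceed as follows.

1. Deglycosylate and trypsinise several matched extracts and pools identically, and inject equal peptide amounts.
2. Sum intensities in 50-residue bins and plot log2(pool/extract) along the domain map.
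3. Immunoblot for versikine, which should favour the extract and early fractions.

Treat pool G1 and G3 as separate measures of chain-bearing forms, remembering that G3 includes C-terminal fragments. These expectations rest on few patients, so the loss for any particular peptide must be measured locally.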